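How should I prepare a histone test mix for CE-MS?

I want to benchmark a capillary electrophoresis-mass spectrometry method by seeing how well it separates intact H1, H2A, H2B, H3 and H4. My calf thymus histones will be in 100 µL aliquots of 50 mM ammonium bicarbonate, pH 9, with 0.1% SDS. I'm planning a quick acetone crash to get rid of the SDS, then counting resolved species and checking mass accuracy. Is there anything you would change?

**Best answer:** I would precipitate with trichloroacetic acid (TCA). From that buffer, acetone leaves H1 undetectable, favors H4 and gives satellites 98 Da above the expected signals. You could end up blaming your capillary or source for faults in the test mix. Being quick won't help, since the satellites appear after a couple of minutes at room temperature as well as after hours on ice.

Acetone probably modifies the protein at high pH, although noncovalent sulfate or phosphate adducts could also explain the peaks. Why H1 vanishes is unresolved. The whole picture rests on very little data, none of it quantitative.

For each aliquot, do the following:

1. Add 33 µL of 100% (w/v) TCA dropwise, giving about 25%.
2. Leave it on ice for 30 minutes.
3. Spin at 10,000 g for 10 minutes at 4°C and remove the supernatant.
4. Rinse with 500 µL of ice-cold acetone and spin at 16,000 g for 5 minutes at 4°C. Do this twice in all.
5. Air-dry the pellet and dissolve it in your injection solution.
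6. Confirm that it dissolves fully and that the spectra show H1 without +98 Da satellites.

TCA recovery favors H1, so don't treat peak ratios as the composition of your stock. Avoid switching to chloroform/methanol/water or spin gel filtration, because both lose much of some histones.

If you would really like to keep acetone, divide one aliquot between the two methods. Run the input, both pellets and both supernatants on a gel, and take intact spectra of the redissolved pellets. If both methods lose H1 or give satellites, look into shared reagents and handling, including the acetone rinse. If neither does, acetone is fine for your mix. If only acetone fails, or you have no time for the check, build your benchmark on TCA.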